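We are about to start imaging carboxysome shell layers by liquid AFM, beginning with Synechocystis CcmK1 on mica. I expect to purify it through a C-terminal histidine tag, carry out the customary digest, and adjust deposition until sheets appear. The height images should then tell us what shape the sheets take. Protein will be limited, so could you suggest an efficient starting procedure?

A quick result would call CcmK1 sheets naturally flat, when flatness may reflect your preparation. Digested protein lies flat on mica and requires magnesium and roughly eight times more material, while tagged protein forms dished mosaics. Whether adhesion flattens the sheet or the tag helps curve it is unresolved. To conserve your supply, omit the digest. Adsorb 50–100 ng for 15–30 minutes from 2 μL of magnesium-free 10 mM phosphate or MES, 300 mM NaCl, pH 6.5. Describe what you see as the tagged protein's shape on mica.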